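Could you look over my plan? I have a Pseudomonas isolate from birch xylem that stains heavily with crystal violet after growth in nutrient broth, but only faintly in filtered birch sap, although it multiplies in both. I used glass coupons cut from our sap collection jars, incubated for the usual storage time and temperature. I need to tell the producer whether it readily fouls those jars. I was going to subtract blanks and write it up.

Go ahead with that analysis. Weak staining on bare glass can mislead when the aim is to predict biofilm inside a plant, because glass lacks the cellulose-rich lining of a vessel. That is when I would try a cellulose-based coating. Your question concerns the jars, and your coupons are made from them. Coating them would make the test less relevant.

First, include cell-free coupons in each liquid and stain and wash everything identically. Keep the broth cultures as a positive control.

Next, elute the dye in equal volumes of 95% ethanol and read at 590 nm. Subtract the matching blank, and divide by coupon area if the pieces differ in size. Inspect a few before elution to confirm that the color corresponds to attached cells.

Finally, repeat with independent cultures and several sap collections, since sap changes through the season. Present growth alongside staining.

If the signal stays faint, tell the producer that this isolate grows in sap but forms little biofilm on the jar glass under the storage conditions tested.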